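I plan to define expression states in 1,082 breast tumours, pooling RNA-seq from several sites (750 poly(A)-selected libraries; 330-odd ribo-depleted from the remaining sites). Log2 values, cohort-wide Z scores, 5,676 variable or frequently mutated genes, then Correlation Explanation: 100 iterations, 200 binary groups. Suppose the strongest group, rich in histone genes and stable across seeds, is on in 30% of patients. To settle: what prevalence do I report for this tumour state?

Two numbers catch my attention. Thirty per cent of 1,082 is about 325 patients, and about 332 libraries, or 31%, were ribo-depleted. That could be coincidence, so I need to ask whether library preparation would pick out histone genes in particular.

It would. Most replication-dependent histone mRNAs end in a stem-loop and have no poly(A) tail. Poly(A) selection discards most of them, while ribosomal depletion keeps them. I would expect a difference of roughly ten- to a hundredfold, or three to seven log2 units, across dozens of genes at once. Real differences in proliferation also move histone expression, but more typically by a few fold. The technical effect is therefore likely to dominate, and it is far more specific than ordinary variation in tissue handling between sites.

Does anything in my pipeline remove it? Cohort-wide Z scores rescale each gene but preserve the separation between protocols. Selecting variable genes favours the affected transcripts. Correlation Explanation then seeks a binary factor that accounts for many correlated genes, and library type is an almost perfect one. It would be found with every seed, so stability offers no reassurance.

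I would cross-tabulate group membership against library type, expecting near-complete agreement. I would also check whether other non-polyadenylated RNAs, such as RMRP, RPPH1 and snoRNAs, rise in the same samples. Because protocol is tied to site, I cannot cleanly separate their effects by adjustment in the pooled data.

I would report no tumour-state prevalence from this group, since the 30% is almost certainly the share of ribo-depleted libraries. I would repeat gene selection, scaling and fitting separately in the 750 poly(A) samples and the ribo-depleted set, and check the other groups for protocol dependence too. A histone state would deserve a prevalence only if it appeared within a protocol, preferably the ribo-depleted one, and tracked independent markers such as MKI67.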